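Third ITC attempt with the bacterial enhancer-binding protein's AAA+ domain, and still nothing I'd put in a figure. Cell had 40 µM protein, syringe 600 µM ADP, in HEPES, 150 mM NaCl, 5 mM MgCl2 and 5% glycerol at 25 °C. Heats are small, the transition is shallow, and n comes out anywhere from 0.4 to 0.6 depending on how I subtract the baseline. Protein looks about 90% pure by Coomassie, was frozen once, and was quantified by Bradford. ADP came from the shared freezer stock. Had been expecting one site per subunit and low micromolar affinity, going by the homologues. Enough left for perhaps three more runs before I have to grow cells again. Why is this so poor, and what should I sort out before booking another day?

Most likely only part of your protein is free to bind, through retained nucleotide, inactive material or a Bradford overestimate. That shrinks the heats and flattens the curve, leaving n sensitive to the baseline. However, these domains bind nucleotide between subunits, so partial occupancy and unequal sites could be real.

Before booking, I'd do these in order:

1. Take a UV spectrum. An A260/A280 much above 0.7 suggests nucleotide or nucleic acid, so dialyse against high salt and EDTA, then restore Mg. Requantify the clean protein by A280.
2. Run gel filtration, with a small comparison in ADP. Discard aggregates, and note any shift, because assembly would contribute heat and undermine a one-site fit.
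3. Make fresh ADP in the final dialysate, match the pH, and quantify at 259 nm using 15,400 per molar per centimetre.

Then spend your protein on one or two stronger runs, at 80 to 100 µM with 1.5 to 2 mM ADP, and subtract an ADP into buffer blank. If the heats remain small, try 10 to 15 °C, since the enthalpy may be near zero at 25 °C.

A clean curve with n still near 0.5 is plausibly real, so don't force it to one. If ITC stays poor, use mant-ADP binding followed by ADP competition, which needs much less protein.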